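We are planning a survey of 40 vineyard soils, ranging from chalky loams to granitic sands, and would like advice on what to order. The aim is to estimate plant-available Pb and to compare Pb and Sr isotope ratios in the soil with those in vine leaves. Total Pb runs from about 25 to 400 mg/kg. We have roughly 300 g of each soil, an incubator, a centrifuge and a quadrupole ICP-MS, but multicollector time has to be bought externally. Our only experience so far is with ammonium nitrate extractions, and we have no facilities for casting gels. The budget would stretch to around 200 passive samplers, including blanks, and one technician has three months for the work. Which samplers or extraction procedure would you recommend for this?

I'd buy ready-made Chelex DGT soil samplers for Pb and its isotopes, and use your ammonium nitrate extraction for Sr. Chelex retains Sr poorly, but the extract gives plenty.

Order 180 from one batch with standard 0.8 mm diffusive gels: 120 for triplicates, 20 blanks and 40 for a pilot and repeats. Pilot your chalkiest, sandiest and lowest-Pb soils to check that you collect enough Pb for isotopes, pooling eluates if necessary.

Wet about 150 g of each soil to a glistening paste, equilibrate for 48 h, split it three ways and deploy for 24 h at 20 °C. Elute in 1 mL of 1 M nitric acid for 24 h. For Sr, shake 10 g with 25 mL of 1 M ammonium nitrate for two hours. Ten soils a week leaves time for the leaves.

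Screen Pb ratios on the quadrupole, and book multicollector time now for Sr and any subtle Pb differences, asking for matrix separation in the quote. Wash leaves thoroughly and sample them at one growth stage, since dust and sprays can swamp root-derived Pb.

TK100 DGT collects both elements and is an option for the isotope ratios, if you can get it ready-made and it copes with the calcium in your chalky soils. Keep Chelex for available Pb, because TK100 releases acid that can free sorbed Pb, probably most in your granitic sands. If money tightens, extraction alone is workable, although Pb will be very low in the chalk extracts.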